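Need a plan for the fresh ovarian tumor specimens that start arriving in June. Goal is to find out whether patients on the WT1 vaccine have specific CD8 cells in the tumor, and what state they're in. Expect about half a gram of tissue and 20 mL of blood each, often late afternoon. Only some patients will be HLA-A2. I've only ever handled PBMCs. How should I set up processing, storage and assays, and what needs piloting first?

I'd freeze viable digests and batch the assays with matched PBMCs.

- On arrival, freeze PBMCs, reserve cells for HLA typing, and fix a tumor slice for CD8 and WT1 staining.
- Hold late tissue overnight at 4°C in tissue storage solution. Mince, digest with collagenase and DNase for 30 to 45 minutes at 37°C, filter, and freeze in 10% DMSO.
- For A*02:01 patients, use dual-color WT1 tetramers with PD-1, CD39, CD103 and TCF1.
- For everyone, stimulate with overlapping WT1 peptides, reading CD137 overnight or cytokines at six hours. Include tetramer-negative tumors, since low-avidity cells against a self antigen may respond without staining. Either assay can miss cells, so report them separately, without calculating a percent functional.

Pilot three spare tumors for CD8 yield and losses from holding and freezing, spiking in CMV-reactive PBMCs to check detection. If cells are scarce, expand some in IL-2, which reveals specificity but alters their state.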